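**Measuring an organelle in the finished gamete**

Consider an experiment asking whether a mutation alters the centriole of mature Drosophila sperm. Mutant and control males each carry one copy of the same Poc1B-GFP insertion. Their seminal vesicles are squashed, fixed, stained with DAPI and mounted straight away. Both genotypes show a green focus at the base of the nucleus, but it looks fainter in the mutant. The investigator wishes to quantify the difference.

A focus in this position needs special scrutiny when it comes from immunostaining. Goat and donkey IgG secondaries commonly bind the centriolar region of mature fly sperm without a primary, which is why chicken IgY or VHH nanobodies are preferred there. These slides, however, have received no antibody. The green light comes from the tagged protein itself, so ordinary fluorescence measurement is appropriate.

Prepare both genotypes together and acquire stacks with the same illumination and exposure, keeping the brightest foci below saturation. Image sperm without the transgene to gauge autofluorescence. Place a region of constant size around each focus, and calculate its corrected intensity as the summed intensity minus the product of the region's pixel count and the mean nearby background. Average the values within each male, then compare genotypes with males as the replicates.

A reproducible decrease can be reported as less Poc1B-GFP at the mutant centriole. The preparation needs no change, and a secondary-only slide would have nothing to test.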